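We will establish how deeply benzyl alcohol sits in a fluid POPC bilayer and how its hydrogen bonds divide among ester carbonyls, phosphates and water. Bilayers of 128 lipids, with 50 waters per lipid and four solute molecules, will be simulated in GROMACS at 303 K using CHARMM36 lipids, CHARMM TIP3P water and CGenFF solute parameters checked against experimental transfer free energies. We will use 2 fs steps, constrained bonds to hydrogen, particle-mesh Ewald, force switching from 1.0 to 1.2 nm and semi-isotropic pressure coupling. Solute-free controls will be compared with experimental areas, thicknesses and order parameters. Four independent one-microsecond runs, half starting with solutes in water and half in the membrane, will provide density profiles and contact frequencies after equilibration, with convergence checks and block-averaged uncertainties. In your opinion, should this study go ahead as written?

Each benzyl alcohol molecule can occupy the water, either interface or the hydrocarbon core, and the results depend on sampling those locations in the right proportions. One concern is that too much solute remains in water. The box holds broadly similar volumes of water and lipid, so a rough partition coefficient of ten would put about nine tenths in the membrane. Any aqueous population will appear in the density profiles, and the same coordinates distinguish its hydrogen bonds from those made at the interface.

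Solutes could also become trapped or cluster together. A small, neutral alcohol should reorient and exchange hydrogen bonds within picoseconds to nanoseconds, far faster than these runs, which total sixteen microseconds of solute trajectories. Crossing between leaflets may be slower, but the leaflets are equivalent, so depth does not depend on frequent crossings. Starting in both water and membrane directly tests for trapping. At one solute per 32 lipids, persistent clustering or substantial bilayer disturbance is unlikely, and the hydroxyl group will not ionize appreciably near neutral pH.

The division among carbonyls, phosphates and water depends on the force field. Transfer free energies do not validate each acceptor preference separately, but they do test the balance of polar and nonpolar interactions that largely sets depth. CGenFF is designed to work with CHARMM36 and its water model, so the remaining uncertainty is an ordinary limit of simulation. Fixed charges are least reliable in the dry core, where this solute should spend little time.

The membrane itself could misplace the solute if packed incorrectly. However, POPC is comfortably fluid at 303 K, 50 waters per lipid gives full hydration, and the time step, force switching and pressure coupling suit these lipids. The solute-free controls would expose a meaningful packing error.

The study should go ahead as written. The risk of a misleading result from its design appears low, with high confidence in the depth distribution and somewhat less in the exact hydrogen-bond percentages.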